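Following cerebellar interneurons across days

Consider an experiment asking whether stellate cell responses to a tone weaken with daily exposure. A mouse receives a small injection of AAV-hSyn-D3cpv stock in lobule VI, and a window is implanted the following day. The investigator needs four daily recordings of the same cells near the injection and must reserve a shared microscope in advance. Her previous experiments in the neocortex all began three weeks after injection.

In this preparation, cell survival sets the calendar. The interneurons are bright by days 3–4, but may remain usable only until about day 6. Their axons bleb, and death follows within days. Intraperitoneal mannitol (15%, 30 mL/kg, 15 minutes before the virus) extends the period to about day 12. A three-week wait overshoots both limits.

Count injection as day 0, and adopt a deadline of day 5 without mannitol or day 10 with it. Then work backward:

Latest start = deadline − (sessions − 1) × spacing.

Four daily sessions would have to begin by day 2 without mannitol, which is too early. With mannitol they must begin by day 7, so days 6–9 are suitable. Complete handling before surgery, allow three days of recovery, and then train head fixation.

These limits are provisional. In a pilot, take stacks every two to three days from day 3, and set the deadline two to three days before beading, swelling or cell loss first appears. Repeat the stacks at each session and three days after the last, because failing cells could mimic habituation.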